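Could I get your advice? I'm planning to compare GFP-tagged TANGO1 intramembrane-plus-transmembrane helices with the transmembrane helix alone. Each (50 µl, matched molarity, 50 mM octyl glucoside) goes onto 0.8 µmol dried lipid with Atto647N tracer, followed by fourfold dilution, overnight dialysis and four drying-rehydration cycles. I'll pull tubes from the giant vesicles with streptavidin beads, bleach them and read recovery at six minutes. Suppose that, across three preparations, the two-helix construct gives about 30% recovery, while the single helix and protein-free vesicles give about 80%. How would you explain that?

Let's turn the percentages into rates. If we treat recovery as roughly exponential, 80% at six minutes means a time constant near four minutes, and 30% means about seventeen. We need something that slows exchange four- to fivefold with only one construct.

Could residual detergent do it? Both proteins bring the same octyl glucoside, and fourfold dilution takes it to 12.5 mM, below its critical micelle concentration, before dialysis removes most of it. The constructs might retain slightly different traces, but those would tend to loosen the bilayer. The single helix also matches the protein-free vesicles, so the shared processing appears harmless.

Next, matched input needn't mean matched incorporation after dialysis and repeated drying. However, slowing the whole membrane this much would take heavy crowding or extensive aggregation, which should be obvious in the GFP channel. Comparing GFP per unit lipid will tell us whether the single helix is an equally loaded control.

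Finally, tube length doesn't cancel on normalisation, because diffusion time scales with its square. We would need the two-helix tubes to be consistently about twice as long, which is unlikely when we set and measure their length ourselves.

So the likeliest explanation is that the intramembrane helix, together with the transmembrane helix, creates a partial barrier to lipid exchange between vesicle and tube. It probably does so by gathering at the curved neck, which GFP enrichment there would support. The remaining 30% recovery suggests that the barrier is leaky or forms in only some tubes.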